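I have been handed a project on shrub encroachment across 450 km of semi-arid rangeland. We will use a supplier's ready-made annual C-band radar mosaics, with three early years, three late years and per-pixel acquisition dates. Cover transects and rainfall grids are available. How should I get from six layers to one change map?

These layers are assembled from different days and processed before I see them. Such products can retain steps between their pieces that the weather no longer explains well. A damp late strip could then pass for advancing shrubs.

In annual ALOS woodland mosaics, stripes can resist moisture correction, probably partly because the provider has adjusted them. With another band and supplier, that is only a suspicion. I will therefore map change for all nine early–late pairs, look for steps along date boundaries, and see whether a rainfall regression removes them.

If they persist, I will compare path combinations within windows several paths wide, flag local outliers, and weight each year by its unflagged pairs. The 10th–90th percentile limits used for woodland are just a starting point, so I will vary them, checking that edges fade and stable transects show little change.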